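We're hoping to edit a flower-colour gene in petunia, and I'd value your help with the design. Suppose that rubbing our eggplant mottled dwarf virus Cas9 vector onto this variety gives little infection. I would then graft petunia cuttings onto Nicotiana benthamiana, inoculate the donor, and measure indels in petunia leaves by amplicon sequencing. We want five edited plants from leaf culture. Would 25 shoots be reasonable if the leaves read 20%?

I would start with petunia as the rootstock and at least 50 shoots. Both choices come from Nicotiana, and neither is established for petunia.

In tobacco given a phytoene desaturase guide after graft healing, leaves are edited about three times more when tobacco is below the donor than above it. Putting your crop on top could therefore cost much of your editing, even with perfect unions.

Wedge-graft N. benthamiana onto petunia in insect-proof containment. Borrow the tobacco healing conditions of seven days at 27°C and 80% humidity with continuous light, then rub vector sap onto two scion leaves. From about four weeks on, test young petunia leaves by RT-PCR and sequencing to confirm delivery and editing before you invest in culture.

In both tobacco and N. benthamiana, the share of regenerants with edits is roughly half the leaf reading. If petunia behaves similarly, 20% becomes 10%, and 25 shoots would give only two or three edited plants. Start 50 on your usual petunia medium, or 75 for complete knockouts, and set the final number from the first 20–30 genotypes.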